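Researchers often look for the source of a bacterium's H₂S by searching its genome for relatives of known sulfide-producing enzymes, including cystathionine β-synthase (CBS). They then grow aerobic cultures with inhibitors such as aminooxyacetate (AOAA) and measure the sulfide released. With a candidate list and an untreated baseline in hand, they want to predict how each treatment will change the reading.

Classify candidates by reaction, and expect AOAA to increase release when the CBS hits are cysteine synthases and another producer stays active. Cells produce sulfide at rate P and consume it at rate C, releasing P − C. Removing fractions p and c of these changes release by cC − pP. Considering only producers omits cC. Yet the cysteine synthase CysK consumes sulfide even in rich medium and needs the cofactor AOAA attacks, so cC can dominate. Support is indirect and from one species, so check that deleting cysK also increases release.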